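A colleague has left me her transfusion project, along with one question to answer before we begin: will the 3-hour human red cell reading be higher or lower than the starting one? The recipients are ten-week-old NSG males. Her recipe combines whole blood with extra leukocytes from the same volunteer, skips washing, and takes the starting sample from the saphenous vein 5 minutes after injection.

My instinct says lower, since nothing more is injected. But that assumes the whole dose is circulating at the starting sample. By then, part of it is already held out of the bloodstream, and with her leukocyte-rich recipe some apparently comes back over 2–4 hours.

So I'll answer higher. Dividing the 3-hour frequency by the 5-minute frequency should give more than one, with no dip in between, although little will remain a day later. The evidence is too slim to say how much higher. I'll check the early drop by sampling pilot animals from 1 minute onward.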